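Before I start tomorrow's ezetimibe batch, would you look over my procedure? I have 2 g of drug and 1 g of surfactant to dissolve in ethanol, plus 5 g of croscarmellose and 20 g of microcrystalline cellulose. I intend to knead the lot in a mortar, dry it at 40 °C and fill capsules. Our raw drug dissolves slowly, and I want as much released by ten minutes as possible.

Keep the 20 g of cellulose out of the mortar. Load the croscarmellose, dry and sieve it, and stir the cellulose in last. Drying everything together can cost about half of ezetimibe's early release, even with excellent solubility and little crystalline drug. More surfactant is unlikely to recover it.

Reports are mixed, and some formulations benefit from drying with cellulose. Verify yours by also making a dry blend and a small batch your original way, with identical proportions and granule size. Keep whichever releases most at ten minutes.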